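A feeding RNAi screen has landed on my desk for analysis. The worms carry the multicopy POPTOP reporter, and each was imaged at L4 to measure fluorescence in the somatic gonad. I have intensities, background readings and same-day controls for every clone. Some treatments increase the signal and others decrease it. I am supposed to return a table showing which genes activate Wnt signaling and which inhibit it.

Gonadal POPTOP at L4 can increase alongside nuclear POP-1, so even losing the activator LIT-1 gives two to three times the signal. My table can therefore say only "up" or "down" for now.

To assign roles, I need gonadal GFP::POP-1 images plus an independent fate readout, such as seam counts after maternal RNAi. A bright hit with extra nuclear POP-1 and under 16 seam cells per side may actually promote signaling, though that evidence is indirect. Reports are mixed, so I'll also test a lit-1 mutant under our conditions.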